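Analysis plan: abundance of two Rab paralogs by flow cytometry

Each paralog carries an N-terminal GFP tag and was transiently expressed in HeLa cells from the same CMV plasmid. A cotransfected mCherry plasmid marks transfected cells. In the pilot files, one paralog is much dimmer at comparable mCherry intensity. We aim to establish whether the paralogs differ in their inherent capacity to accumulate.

The usual analysis assumes that a shared vector cancels out, but a vector can restrict one coding sequence far more than its relative, which mCherry cannot reveal. We will therefore also express both fusions from a backbone with a different 5′ untranslated region, preserving tags and Kozak sequences. Running all four constructs together, we will calculate the paralogs' ratio of background-subtracted median GFP within each backbone. A reproducible shift will be reported as vector dependence. Mechanistic work will proceed only if the gap persists, since even a large gap can disappear.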